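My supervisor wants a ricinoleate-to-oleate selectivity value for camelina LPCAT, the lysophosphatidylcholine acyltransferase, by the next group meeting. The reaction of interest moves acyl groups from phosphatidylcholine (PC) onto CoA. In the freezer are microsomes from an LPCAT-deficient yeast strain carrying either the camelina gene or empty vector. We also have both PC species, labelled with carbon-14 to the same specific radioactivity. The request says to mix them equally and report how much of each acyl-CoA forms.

The request assumes that both products last until extraction, and ricinoleoyl-CoA will not. Yeast thioesterases attack it about fivefold faster than oleoyl-CoA when albumin is absent, and adding albumin rescues only oleoyl-CoA to any useful degree. Cold oleoyl-CoA does not stop the loss. I should expect something like four-fifths of the released label as free ricinoleic acid, so an acyl-CoA ratio would probably point the wrong way. I need to account for both forms.

1. I will confirm the stability difference by exposing each CoA ester to empty-vector microsomes with albumin at 10 mg/ml.
2. Each assay will get freeze-dried microsomes (about 40 µg protein) and 9 nmol of the PC mixture, then 100 µl phosphate buffer, pH 7.2, containing 200 nmol CoA, 1 mg albumin and 10 nmol cold oleoyl-CoA. It will run for 60 minutes at 30 °C.
3. Alongside, I will run empty-vector tubes and camelina tubes containing more dithionitrobenzoic acid (DTNB) than total free thiol. A tube without added CoA is too weak a control, because hydrolysis of the cold ester supplies some.
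4. I will stop with acetic acid and chloroform/methanol and discard nothing. Most acyl-CoA travels with the denatured albumin.
5. I will resolve the chloroform phase by thin-layer chromatography and count free ricinoleic and oleic acids separately. This is where most of my signal should be.
6. I will wash the upper phase and albumin three times with chloroform, saponify, acidify and extract, then separate and count those fatty acids.
7. For each group, I will calculate transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity.

If DTNB leaves only traces of both products, release requires CoA and I can report the ratio of totals. If free acid persists, I must investigate phospholipase activity first. Either way, I will describe the ricinoleoyl-CoA intermediate as inferred.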